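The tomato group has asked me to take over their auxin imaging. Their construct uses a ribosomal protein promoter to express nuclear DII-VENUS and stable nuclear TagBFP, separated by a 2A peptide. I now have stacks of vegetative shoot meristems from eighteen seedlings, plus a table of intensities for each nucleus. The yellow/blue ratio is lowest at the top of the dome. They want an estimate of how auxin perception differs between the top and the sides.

First I need to map the ratio in tomato plants carrying a nondegradable version, with the same promoter, fluorophores, linker and localization. Equal production does not guarantee an even fluorescence ratio. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP dips at the center without any degron, which mimics hormone perception. The cause is unknown, and I cannot assume that tomato has the same dip or lacks it.

I will request both an insensitive-degron line and a degron-free line in case one is silenced. After checking meristem expression, I will image them alongside the sensor with identical settings.

Within the L1, I will calculate R = VENUS/TagBFP and then each plant's top/side ratio. The estimate they need is the sensor mean divided by the control mean, with an interval from bootstrapping plants in both lines. I will claim greater perception at the top only if that quotient is convincingly below one. Applied auxin should also lower R in the sensor alone. Until those plants exist, I can report only an unexplained dip.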